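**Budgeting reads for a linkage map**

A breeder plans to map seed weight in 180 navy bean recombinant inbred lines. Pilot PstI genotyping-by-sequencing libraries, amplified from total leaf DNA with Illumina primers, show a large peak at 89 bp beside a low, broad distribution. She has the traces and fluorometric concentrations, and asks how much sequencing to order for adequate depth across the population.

Base the budget on a remade pilot, because these concentrations overstate usable library. The peak looks like primer dimer but is probably a mitochondrial amplicon, apparently caused by partial primer annealing. Cutting it out cannot undo its competition during PCR. Wash ground leaf in buffer containing 0.5% Triton X-100, pellet the nuclei at 200 g for 10 minutes and extract them. Amplify in two steps, at 95°C and 72°C, with primers that anneal at 72°C. Evidence is limited, so confirm suppression before size selection, then estimate depth from the new libraries.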